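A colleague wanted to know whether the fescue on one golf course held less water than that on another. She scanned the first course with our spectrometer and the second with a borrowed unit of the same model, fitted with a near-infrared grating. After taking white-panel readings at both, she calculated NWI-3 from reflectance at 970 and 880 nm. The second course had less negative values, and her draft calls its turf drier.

That conclusion has to wait. Different gratings or mirrors can offset a 970 nm index even after white referencing, so the gap could come from the instruments. Evidence on the offset's size and direction is thin, so she must measure it. She should scan the same wet and dry turf simultaneously with both units and calculate ours minus borrowed for each patch. If that difference is steady across the range, she can add its mean to the borrowed unit's values. If it trends, she should convert them by Deming regression. Only then can she compare courses.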